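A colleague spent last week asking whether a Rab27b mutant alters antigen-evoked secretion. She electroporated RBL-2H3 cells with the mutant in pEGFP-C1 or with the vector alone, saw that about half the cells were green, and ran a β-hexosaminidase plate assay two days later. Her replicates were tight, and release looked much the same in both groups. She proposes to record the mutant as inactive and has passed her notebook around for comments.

The assay looks sound, but the conclusion is premature. Her nonfluorescent cells secreted into the same supernatant as the green ones, roughly halving any difference. More replicates would only measure that diminished difference more precisely.

She should repeat the experiment with 0.6 mg/ml G418 present from 24 to 48 hours after electroporation. Her vector already confers resistance, and this short exposure can leave close to nine in ten survivors expressing, with no need for a stable line.

Both groups must receive the drug so that exposure cannot explain a difference. She should at least double her starting cells, rinse off the dead ones at 48 hours, and seed matched viable counts for IgE sensitization. Release is then supernatant activity over the sum of supernatant and lysate activities.

Because support for this shortcut is limited to one laboratory, I would compare the green fraction with and without drug on the cytometer. I would accept a negative result once enrichment is confirmed, selected controls respond normally, and a known enhancer such as Munc13-4 increases release.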